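When functions share a structure, removing one can damage another and make the first seem too important.

Replacing a membrane enzyme's stalk with a very short flexible linker removes the native sequence, but possibly also causes misfolding. Activity falls and the sequence looks essential, although a medium-length linker works well.

Shuffling connections in a trained neural simulation erases learned wiring, but probably also leaves some neurons poorly restrained. Performance collapses, although a random network with the right balance of excitation and inhibition can do nearly as well.

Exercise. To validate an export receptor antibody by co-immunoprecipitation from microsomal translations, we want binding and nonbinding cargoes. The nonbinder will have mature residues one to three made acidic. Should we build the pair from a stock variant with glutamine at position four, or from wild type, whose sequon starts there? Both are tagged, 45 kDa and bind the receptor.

Solution. Like the linker and the shuffle, the acidic patch may do two things. Placed between cleavage site and sequon, it can prevent glycosylation despite normal cleavage, whereas receptor-binding wild type gains its glycan. The pair would then differ in two ways, and losing a nearby glycan can itself alter the binding signal, possibly strengthening it.

Choose the glutamine background, where neither partner has that sugar. Since laboratories disagree about the loss, check before using the native pair. Run all four proteinase K-protected products together, with and without Endo H. An unglycosylated mutant should match both glutamine versions, 2–3 kDa below wild type, and not shift on digestion.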